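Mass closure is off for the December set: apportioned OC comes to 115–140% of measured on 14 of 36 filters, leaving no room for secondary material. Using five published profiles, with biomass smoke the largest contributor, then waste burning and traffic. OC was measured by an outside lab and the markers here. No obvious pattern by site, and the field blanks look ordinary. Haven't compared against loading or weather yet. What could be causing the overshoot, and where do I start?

My best bet is a biomass profile with too little levoglucosan per unit OC for your local fuels. Published ratios vary severalfold, and a low one inflates your largest source. Start by plotting apportioned over measured OC for all 36 filters against biomass share, OC loading and analytical batch.

If the overshoot grows with biomass share, especially on cold, still days, rerun with two or three profiles for regional fuels. If it follows waste burning, swap that profile instead, since its marker yield depends heavily on plastic content. If you fit PAHs and natural gas or LPG is burned locally, also add a gas profile if your five lack one. Without it, waste burning can take over those PAHs and claim far more OC than gas emits, so see whether the total falls. Choose on fuel relevance and residuals as well as closure.

If the 14 cluster by batch, suspect the measurements. Check your calibration, internal standard amounts and recovery corrections, then confirm that both labs used the same deposit area and air volumes. Ask which thermal protocol the outside lab used, because an OC/EC split that differs from the profiles' also biases closure.

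If they are mainly lightly loaded filters, look at OC blank subtraction and markers near detection limits. Values around 115% may be within the combined uncertainty, but 140% on a well loaded filter needs explaining.

If nothing stands out, repeat OC and markers on three bad filters and three good ones. Should those hold, report the range across plausible profiles without rescaling to 100%. Apply any profile change to all 36, since the others may be inflated too.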